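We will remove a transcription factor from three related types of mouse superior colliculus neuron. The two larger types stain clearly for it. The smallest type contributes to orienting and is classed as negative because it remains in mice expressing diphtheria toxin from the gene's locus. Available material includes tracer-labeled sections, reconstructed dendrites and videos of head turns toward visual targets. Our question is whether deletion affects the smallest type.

Expression will be established before we assume that any type is unaffected. Cells may escape ablation while making a small but necessary amount of factor. We will measure fluorescent in situ signal in traced control cells, subtract local background, and verify the probe on knockout sections.

We will then order the types by expression and list the traits that share this order. If the smallest type expresses the gene, our hypothesis is that those traits move in the same direction in all three, taking the smallest below its usual values. If sensitive testing detects nothing, we will drop that hypothesis.

Comparisons will use matched positions and marker-confirmed cells, and will ask whether regions with more expression change more. Cell counts will distinguish shrinkage from loss.

Behavioral endpoints will be turning error and latency, since impaired mice may still orient.

The precedent rests on a single factor, so pilot measurements will determine sample size. Assigning any deficit to gene loss in this type will require deletion limited to its projection.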